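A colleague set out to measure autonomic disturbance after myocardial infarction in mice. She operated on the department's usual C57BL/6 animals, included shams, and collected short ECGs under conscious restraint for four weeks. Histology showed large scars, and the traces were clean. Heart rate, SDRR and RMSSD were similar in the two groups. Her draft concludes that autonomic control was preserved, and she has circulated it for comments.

Beat-to-beat variation arises largely from autonomic nerves adjusting the sinus node. In a restrained C57BL/6 mouse, the heart already runs fast and evenly, probably because sympathetic drive dominates. Even a large infarct has little variation left to remove, so her result cannot establish preserved control. Nor can the steady heart rate, since intrinsic slowing after infarction may cancel sympathetic acceleration.

I would call this experiment inconclusive and repeat it in C57BL/6 × 129 F1 hybrids. With around triple or quadruple the initial variability, they can show losses of some 60–80%. That expectation rests on limited evidence without sham controls, and other groups' findings are mixed. She should first take ten-minute recordings from unoperated mice of both backgrounds, using her own restraint routine, and continue only if the hybrids are severalfold higher.

She should then power for a more modest decline, order enough to lose about half the infarcted animals, and compare with shams on days 3, 7, 14 and 28. Simply adding C57BL/6 mice would not enlarge the effect, and telemetry might not either.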